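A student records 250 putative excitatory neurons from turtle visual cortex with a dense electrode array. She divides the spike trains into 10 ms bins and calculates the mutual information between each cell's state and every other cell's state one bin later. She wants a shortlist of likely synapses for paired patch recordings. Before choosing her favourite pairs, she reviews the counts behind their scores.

**1. Suppose a pair has n11 = 10, n10 = 4,990, n01 = 4,990 and n00 = 90,010, where the digits mark source firing and subsequent target firing. Does it belong on the shortlist?**

It does not at this lag. Independence predicts 250 coincidences, and n11·n00 − n10·n01 is negative. The source predicts silence, which mutual information rewards, as does transfer entropy. Such pairs can be common even among excitatory cells, and most are unconnected. They do not establish inhibition.

**2. How should she revise her ranking?**

She should multiply each score by that expression's sign, report the negative share of top scorers, and keep the positive pairs. If negatives crowd the top, this can yield several times more connections at equal precision, outweighing background correction. The support comes from a narrow set of simulations, so she should check a model resembling her tissue.

**3. When could this discard a real synapse?**

A mismatched lag can make excitation appear negative. With precise timing and varied delays, she should first scan lags in roughly 1 ms bins and read the sign at each cross-correlation peak. That combination is untested and needs its own simulation check.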